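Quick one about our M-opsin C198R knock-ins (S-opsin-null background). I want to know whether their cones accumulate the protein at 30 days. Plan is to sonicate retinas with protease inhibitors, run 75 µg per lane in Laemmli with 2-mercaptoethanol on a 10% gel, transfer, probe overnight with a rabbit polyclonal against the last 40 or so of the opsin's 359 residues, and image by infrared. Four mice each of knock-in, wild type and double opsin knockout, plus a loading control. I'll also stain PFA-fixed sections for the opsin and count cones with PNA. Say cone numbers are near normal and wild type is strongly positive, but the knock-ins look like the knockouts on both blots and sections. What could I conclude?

Residue 198 lies roughly 120 residues upstream of your antibody's target, which matters because a mutation that destroyed the epitope would make the protein look absent. C198R should break the conserved extracellular disulfide and upset folding, but it leaves the cytoplasmic tail sequence intact. Your blot also denatures and reduces the protein, and a polyclonal will probably recognise several sites along that tail, so the antibody should see mutant and wild type about equally well.

You could conclude that the knock-in cones are still there at 30 days but do not accumulate detectable mutant opsin. The PNA counts exclude cone loss as the explanation, the knockouts define background, and the sections argue against a pool stranded in the inner segment or cell body that the blot might have missed.

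Misfolding followed by efficient degradation is the likeliest cause, although these measurements show steady-state abundance and don't distinguish degradation from reduced synthesis. I'd report it as "mutant opsin was undetectable despite near-normal cone numbers."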